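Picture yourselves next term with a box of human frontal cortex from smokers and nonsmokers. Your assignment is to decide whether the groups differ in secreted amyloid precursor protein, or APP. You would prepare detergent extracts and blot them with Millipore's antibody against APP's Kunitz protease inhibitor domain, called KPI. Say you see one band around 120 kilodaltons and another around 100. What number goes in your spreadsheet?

You'll be tempted to add them. But in these extracts, only this antibody's 120-kilodalton band lines up with cleaved APP. The lower one's identity is still uncertain, so the sum counts something you cannot name.

First probe an extract or two with antibodies specific to the cleavage products, sAPPα and sAPPβ, and compare your KPI signal with their upper bands. Can you call a match secreted? No, because full-length APP can carry KPI and migrates nearby. Enter the matching band as pooled KPI-containing APP, and give the other its own column.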